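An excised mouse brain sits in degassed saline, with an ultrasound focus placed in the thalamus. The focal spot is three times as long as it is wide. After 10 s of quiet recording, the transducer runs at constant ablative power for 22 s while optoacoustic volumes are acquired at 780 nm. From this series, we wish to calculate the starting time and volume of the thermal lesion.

The natural first attempt equates the greatest gain with the greatest damage. But S ∝ ΓμΦ, the product of Grüneisen parameter, absorption and fluence. Dividing by the baseline median B gives

(S − B)/B = (Γ/Γ₀)(μ/μ₀)(Φ/Φ₀) − 1.

With unchanged optics, steady heating raises only Γ, giving approximately A(1 − exp(−t/τ)). Coagulation increases scattering and probably lowers Φ. Once that loss outpaces Γ's growth, the signal falls despite heating, so the core may gain less than its rim. Damage must therefore be read from departures from the heating curve.

Similarly heated voxels lie on ellipsoids, so average them in 0.25 mm shells of r = √(x² + y² + (z/3)²), with z along the beam. Omit voxels that fall from the start as likely artifacts. The innermost turning point estimates onset.

Since cooling also reduces Γ, fit only the 22 s of heating. Lesioned shells show an above-noise rise, an interruption and R² < 0.95. Evaluating V = 4πr³ at both edges of the outermost one gives a rough range.

This behavior has not appeared consistently across labs. Test it and the threshold against histology, and require flat unsonicated controls.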